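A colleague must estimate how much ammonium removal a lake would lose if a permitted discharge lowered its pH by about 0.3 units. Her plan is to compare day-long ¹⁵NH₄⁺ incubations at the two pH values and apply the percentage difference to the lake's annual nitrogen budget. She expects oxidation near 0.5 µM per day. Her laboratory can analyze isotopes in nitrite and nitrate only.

The routine calculation uses ammonium's initial label fraction, so any unequal tracer dilution between treatments would enter her budget as a change in removal. Mild acidification is known to give a 10–15% decrease by that calculation in one lake where ¹⁵NO₂⁻ isotope dilution gives none. Her lake needs checking.

Measuring ammonium's starting and final label fractions would be the first choice. Since she cannot, and her rates are fast enough, she should pair the bottles at each pH. One set gets 1 µM ¹⁵NH₄⁺ with 1 µM unlabeled nitrite, and the other gets 1 µM ¹⁵NO₂⁻ with 1 µM unlabeled ammonium. She should measure nitrite and nitrate concentrations and ¹⁵N fractions at roughly 0, 5, 17 and 30 hours, then compare the pH effect between methods.

The nitrite result cannot overrule the other, because it also counts any nitrite from nitrate reduction. A decrease in both supports a loss in the budget, while disagreement means reporting the impact as unresolved. I recommend approving the plan with twice the bottles.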